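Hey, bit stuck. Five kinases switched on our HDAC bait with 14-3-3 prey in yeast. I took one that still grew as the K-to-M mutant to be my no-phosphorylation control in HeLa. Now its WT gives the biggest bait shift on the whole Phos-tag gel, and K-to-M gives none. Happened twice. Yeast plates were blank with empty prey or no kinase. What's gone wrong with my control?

Probably nothing has gone wrong in HeLa, but this kinase isn't a no-phosphorylation control. A repeatable shift with WT and none with K-to-M says its activity drives phosphorylation of your HDAC, directly or through another kinase. Growth with the mutant in yeast never showed that the WT can't phosphorylate the bait.

That leaves the yeast growth to explain, and your blank plates argue against simple autoactivation.

- The kinase may both bridge the pair and phosphorylate the bait, which is my first guess because 14-3-3 binds many kinases. If bridging alone switches on the sensitive reporter, removing catalysis changes nothing visible. Test whether WT and K-to-M co-IP with 14-3-3, which would make bridging plausible without proving it.
- The mutant may retain a little activity. K-to-M doesn't always kill a kinase, and a growth reporter can respond to phosphorylation too slight to see on a gel. Mutate the catalytic or magnesium-binding aspartate as well, and see whether growth disappears. With bridging, the double mutant should still grow.
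- The yeast clone may carry WT kinase through a mix-up or mixed colony. Sequence the kinase from the colonies that actually grew, and retransform with verified plasmid if needed.

I'd send that sequencing first, then spot dilutions of WT, K-to-M, the double mutant and no kinase, using a 3-AT series of about 0 to 25 mM if your reporter is HIS3. Check expression by western, since an unstable mutant would also stop growing. Include a bait with its 14-3-3 site serines changed to alanine, as continued growth there points strongly to bridging.

For HeLa, use empty vector and each kinase's own dead mutant, expressed comparably to WT, as negatives, plus lambda phosphatase-treated bait to mark the unphosphorylated position. Leave EDTA and phosphatase inhibitors out of that reaction. Run the alanine bait and a 14-3-3 co-IP or pull-down too, because a big shift could come from sites unrelated to 14-3-3 binding.

Keep this kinase on your candidate list, as it may be one of your best hits. Pursue any of the five whose WT reproducibly raises both phosphorylation and 14-3-3 binding above both negatives, whatever its mutant did in yeast.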